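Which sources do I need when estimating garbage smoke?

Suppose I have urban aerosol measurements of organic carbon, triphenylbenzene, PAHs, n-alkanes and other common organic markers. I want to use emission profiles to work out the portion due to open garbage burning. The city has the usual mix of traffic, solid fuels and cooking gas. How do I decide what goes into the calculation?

Most markers have several sources, and a negligible source of carbon can be a major source of PAHs. Cooking gas is often such a source, so include it in your chemical mass balance even without a distinctive tracer. Otherwise garbage may rise by something like 50% to supply the missing PAHs, because triphenylbenzene is just one of many compounds being matched. Goodness of fit may barely change, and more carbon will seem explained. That magnitude is tentative, so check it by switching gas off once, while retaining it for your main result.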